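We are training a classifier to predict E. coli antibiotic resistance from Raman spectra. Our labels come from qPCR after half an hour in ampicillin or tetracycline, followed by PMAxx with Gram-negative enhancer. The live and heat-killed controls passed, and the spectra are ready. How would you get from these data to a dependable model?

Most people would label signal loss as susceptibility and start fitting. However, enhancer can let PMAxx silence resistant cells after ampicillin while both your controls pass, so the model would learn wrong answers.

Fix the labels first. For each antibiotic, stain drug-exposed resistant and susceptible reference strains with and without enhancer, alongside undyed and drug-free portions. Keep whichever condition suppresses the susceptible strain while sparing the resistant one. Tetracycline will likely require enhancer, and ampicillin its omission. Remeasure with those references included. Because few strains support this pattern, verify labels by broth microdilution before training.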